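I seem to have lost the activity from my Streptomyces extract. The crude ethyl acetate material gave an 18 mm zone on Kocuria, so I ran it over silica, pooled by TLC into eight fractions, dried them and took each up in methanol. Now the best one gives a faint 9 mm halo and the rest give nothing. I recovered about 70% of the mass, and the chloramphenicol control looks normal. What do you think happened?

My best bet is that the active compound stayed on the silica or decomposed there. Streptomyces metabolites are often basic, chelating or acid-sensitive, and 70% mass recovery says little when the antibiotic may be under 1% of the extract. The normal control suggests that your assay is fine.

The next possibility is underdosing. Pooling by TLC follows the visible compounds, so a minor active can be spread across several pools, each falling below the detection threshold. If you loaded equal masses, however, at least one fraction should have been enriched, which makes this less likely. Less often, activity requires two compounds that you have now separated.

To distinguish these, recombine the same percentage of all eight fractions and test the mixture beside the equivalent amount of original crude, also dried and taken up in methanol. Include each fraction at that equivalent dose and at five times as much, and sonicate any undissolved film. If the mixture restores the zone, you have splitting or synergy. Concentrated single fractions should reveal splitting, while mixtures omitting one fraction at a time will identify partners. If the crude has also faded, suspect storage or drying.

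If only the crude works, strip the column, if you still have it, with methanol and then methanol containing 1% acetic acid or, separately, dilute ammonia. Evaporate and test the washes alongside solvent blanks. Also stir a little crude with silica in your eluent for a few hours, extract thoroughly and assay it. Losing activity there confirms that silica is the problem. TLC of the crude with a Kocuria agar overlay can show whether the active sticks at the origin.

For the next attempt, I would use a C18 cartridge with steps of 20, 40, 60, 80 and 100% methanol in water, or Sephadex LH-20 in methanol if that also fails. Trial a tenth of your crude first, evaporate below 35 °C away from light, and assay before pooling.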